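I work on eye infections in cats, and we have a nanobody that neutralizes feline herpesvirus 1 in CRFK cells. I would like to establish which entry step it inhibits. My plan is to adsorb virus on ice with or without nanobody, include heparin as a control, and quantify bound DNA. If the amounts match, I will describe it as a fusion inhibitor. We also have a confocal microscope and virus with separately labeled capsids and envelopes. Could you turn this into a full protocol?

The most important addition is a binding arm at 37°C. Herpesviruses attach in stages, and ice may reveal only heparan sulfate tethering. Your nanobody could leave that untouched while substantially reducing firm attachment.

1. Incubate labeled virus for two hours at 37°C with buffer, a neutralizing dose of nanobody, or an irrelevant nanobody. Divide each mixture three ways, reserving one portion for infectivity.
2. Bind the second portion on ice for 60 to 90 minutes, wash and fix. Heparin confirms only that you can detect tethering.
3. Put the third directly on cells at 37°C. After 20 minutes, exchange it for medium containing the same treatment, and fix 100 minutes later.
4. Count all particles per cell in both arms. Do not strip with protease, because surface and internal particles both belong in the total.
5. Score capsids without envelope signal as penetrated. DNA measurements cannot make this distinction.
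6. From the warm arm, calculate A as treated over control particles per cell, and P as treated over control penetrated fraction. A × P approximates relative capsid delivery. Much lower relative infection means that some inhibition remains unexplained.
7. Read the arms together. Reduced cold binding indicates impaired initial attachment. Normal cold binding with low A suggests impaired stable attachment. Normal binding in both with low P supports a penetration block. These effects can coexist.
8. To check a late block, bind untreated virus cold, add nanobody, warm the cells, and pulse briefly with polyethylene glycol. Restored infection, without a boost in controls, implicates fusion or the uptake preceding it, but does not rule out an attachment effect.

Support for the temperature discrepancy is limited and comes from cytomegalovirus, so your paired arms will show whether it applies here. Check low warm counts for degradation with an early time course, and repeat in feline corneal cells before extending the conclusion to the eye.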